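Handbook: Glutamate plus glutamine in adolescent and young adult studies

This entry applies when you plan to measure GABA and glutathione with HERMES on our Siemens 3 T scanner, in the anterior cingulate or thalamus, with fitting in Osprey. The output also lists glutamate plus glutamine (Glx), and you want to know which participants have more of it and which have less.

A quick analysis could order participants differently from conventional short-echo-time PRESS, because in this population neither HERMES sum nor GABA difference Glx reliably reproduces its ranking.

1. Do not rescale to make a substitute, because rescaling preserves everyone's order.
2. Scan participants with both methods in the same voxel, because results differ between labs.
3. Calculate each HERMES estimate's Spearman correlation with PRESS, with confidence intervals. A convincingly strong correlation supports substitution for ranking only.
4. By default, acquire short-echo-time PRESS as your primary Glx measure, to stay comparable with conventional results.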